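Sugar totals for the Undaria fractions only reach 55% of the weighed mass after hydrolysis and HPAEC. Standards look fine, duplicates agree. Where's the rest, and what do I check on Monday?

If these are fucoidan fractions, most of the rest is probably sulfate, its counterions and water, and 55% sugar is quite normal. Undaria fucoidan commonly carries 20 to 30% sulfate, with perhaps another 5 to 10% as cations, and the powder can hold 10% moisture. If they are alginate-rich fractions, suspect poor uronic acid recovery first. Good standards and duplicates don't exclude either explanation, or a consistent hydrolysis loss.

On Monday I'd work in this order, starting the first two together:

1. Dry a portion to constant weight under vacuum at 40 to 60 °C, and recalculate on a dry basis. Check that the sugars are expressed as anhydro residues, multiplying by about 0.89 for fucose and 0.90 for hexoses, which will lower your total if you haven't already done so.
2. Measure sulfate by barium chloride-gelatin turbidimetry or ion chromatography, after about five hours in 1 M HCl at 100 °C. Run an unhydrolysed portion by ion chromatography too, as free sulfate or much chloride means you need more dialysis.
3. Assay uronic acids on the intact sample with m-hydroxybiphenyl. Alginate resists TFA hydrolysis, and its uronic acids degrade once released and need an acetate gradient to elute, so a neutral sugar run misses them. Include the fucoidan fractions, since alginate can escape calcium precipitation.
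4. Hydrolyse in 2 M TFA at 120 °C for 1, 2 and 4 hours, taking your standards through the same treatment to correct for destruction. Rising totals or shrinking late peaks indicate incomplete hydrolysis. Fucose usually peaks before galactose, so use each sugar's best time.

If a gap remains, measure protein from nitrogen and phenolics by Folin, especially in brown fractions. Methanolysis followed by TFA is a good fallback for resistant, uronic-rich material. A calcium pellet from a mild acid or alkali extract may really contain little alginate, so check its ash and run a known alginate alongside before blaming recovery.

When adding up, count bound sulfate and sodium together as about 1.06 times the measured sulfate, and don't add ash on top, because it contains much of both. A total of 90 to 100% is good enough to move on.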